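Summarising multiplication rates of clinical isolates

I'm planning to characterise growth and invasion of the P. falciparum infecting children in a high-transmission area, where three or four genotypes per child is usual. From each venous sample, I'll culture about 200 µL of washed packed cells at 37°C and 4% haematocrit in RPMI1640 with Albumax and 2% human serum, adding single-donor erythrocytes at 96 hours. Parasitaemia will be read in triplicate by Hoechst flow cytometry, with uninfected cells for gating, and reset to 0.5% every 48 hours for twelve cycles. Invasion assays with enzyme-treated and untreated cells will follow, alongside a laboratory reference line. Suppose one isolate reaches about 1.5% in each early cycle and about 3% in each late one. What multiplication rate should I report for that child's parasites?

Report about threefold per 48-hour cycle (1.5% divided by 0.5%), labelled as the isolate's early ex vivo multiplication rate. Give the late sixfold rate separately as that of the culture-adapted population, and don't average the two.

Twelve cycles take 24 days, which is long enough to change which parasites are in the flask. The child probably carries several genotypes, and each round of growth and dilution enriches whichever does best in your medium and donor cells. As a rough illustration, a clone multiplying sixfold among others multiplying threefold doubles its ratio to them every cycle. Starting at just 1%, it would be the majority after seven cycles and about 98% after twelve. Selection alone could therefore produce a rise as large as yours. Recovery from drug exposure, altered gene expression or better erythrocytes could also contribute, and parasitaemia cannot distinguish among these. Triplicate readings and the reference line check your measurement and culture conditions, but will not reveal lost clones.

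The early figure is closest to the population you sampled, although it is still a combined rate in culture, without the child's spleen or immune response. Use the same early window for every isolate, and show the cycles before and after 96 hours separately, because the parasites are switching from the child's erythrocytes to the donor's.

The same problem affects your invasion assays. After twelve cycles, enzyme sensitivity may describe one successful clone, or invasion pathways favoured in culture. Move those assays to the first ex vivo cycle, or cryopreserve ring-stage aliquots at collection and assay the first cycle after thawing. Genotype the original sample and later cultures, ideally by amplicon sequencing to obtain clone proportions, to see how much of the original infection the sixfold culture retains.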